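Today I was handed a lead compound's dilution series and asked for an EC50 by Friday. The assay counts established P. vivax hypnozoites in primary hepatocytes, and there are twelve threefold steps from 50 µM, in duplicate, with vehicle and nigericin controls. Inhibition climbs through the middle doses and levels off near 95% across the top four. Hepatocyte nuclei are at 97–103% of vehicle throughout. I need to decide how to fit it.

My first thought is whether any points need leaving out. That becomes necessary when high doses hurt the hepatocytes, which then seem to stop clearing damaged parasites, so counts bounce back and drag the fitted plateau down. Here the nuclei hold steady up to 50 µM and the plateau holds with them, so I have nothing to exclude. I will normalise to the two controls, fit an ordinary sigmoid to all twelve concentrations, and report the EC50 with its confidence interval. The concentration causing 20% nuclei loss goes down as above 50 µM.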